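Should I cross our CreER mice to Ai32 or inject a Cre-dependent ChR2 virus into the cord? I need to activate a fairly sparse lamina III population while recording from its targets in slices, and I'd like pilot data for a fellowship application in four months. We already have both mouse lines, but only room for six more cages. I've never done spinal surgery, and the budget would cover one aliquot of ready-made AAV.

Cross to Ai32. You have both lines, whereas learning spinal injections could consume your four months and your only aliquot.

Set up two trios now, ideally using homozygous Ai32 females, leaving four cages for offspring. Give tamoxifen from weaning (typically 75 mg/kg daily for five days) and wait at least three weeks, because photocurrents build slowly and even fluorescent cells may not fire earlier. You should be recording by week ten to twelve.

The main risks are labelling too few cells and weak expression, and the wait may differ for your driver, so check YFP and light-evoked spiking in the first animal. Redose its littermates if labelling is sparse, allowing another three weeks, or wait longer if responses are subthreshold.

Keep the virus money in case expression is weak or your driver also labels primary afferents or descending axons, which would confound the mapping. In either case, ask an experienced colleague to inject by week twelve, allowing three weeks for expression.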